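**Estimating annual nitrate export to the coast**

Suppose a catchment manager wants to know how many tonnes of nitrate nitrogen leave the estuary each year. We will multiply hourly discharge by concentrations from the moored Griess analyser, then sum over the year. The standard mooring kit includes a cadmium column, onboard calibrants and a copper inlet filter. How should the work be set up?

1. Replace the inlet with a 0.45 µm polyethersulfone filter. Copper filters cost a fifth to most of the signal in estuarine water, and the export estimate inherits that error. The field evidence comes from one estuarine system, but do not presume ours is exempt.
2. Use a plastic holder and guard as a precaution. Try scheduled filter changes to make up for the lost fouling protection.
3. Do not clear an intake on calibration results. Onboard calibrants bypass it, and with cadmium reduction, clean standards can pass through copper and still read correctly.
4. If a copper part must stay, run fresh high-tide and low-tide water through plastic, copper, then plastic, in triplicate with realistic standing times. Service the analyser if the first plastic result disagrees with an independent, copper-free analysis. If copper reads low beyond replicate scatter, remove it and recheck recovery. If everything agrees, keep it provisionally and check against independently analysed samples taken away from the intake.
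5. Flag records collected through copper. Their bias varies and tends to grow with salinity, so no single multiplier repairs them. Calculate export from the copper-free records.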